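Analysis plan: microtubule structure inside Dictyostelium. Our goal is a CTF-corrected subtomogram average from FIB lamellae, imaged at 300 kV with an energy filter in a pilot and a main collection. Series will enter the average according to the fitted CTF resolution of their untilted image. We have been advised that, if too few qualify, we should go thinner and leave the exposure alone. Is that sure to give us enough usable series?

No, although choosing thin areas improves the odds. In untilted images of these lamellae, thinner areas fit further. Thickness explains about a third of the variation at 1–2 e⁻/Å² and more at higher doses, so some thin areas will still fail. Milling a poor area thinner is less certain than selecting one that is already thin, because thick areas may also be more contaminated or less well vitrified.

The advice about exposure is sound. Between about 1 and 9 e⁻/Å² per image, the confidence score rises while the fitted resolution hardly moves, so added dose does little to bring series past our criterion. Funding it with 5° or 10° increments also enlarges alignment residuals.

We will proceed in this order.

1. The pilot will be acquired dose-symmetrically in 3° increments, over ±60° from the pretilt, at about 3.2 e⁻/Å² per image.
2. For each series, we will take the motion-corrected image at effective zero tilt, allowing for pretilt, and fit it with CTFFIND4. Score and resolution will occupy separate columns, and a high score will not excuse a short fit.
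3. All series, including rejected ones, will be aligned by patch tracking and reconstructed, and their local thickness measured in IMOD. This takes no further microscope time.
4. We will plot fitted resolution against thickness within groups of similar defocus. Should there be no relationship, we will review fit settings, drift and contamination, and compare two doses at matched thickness before changing the milling.
5. We expect thinner areas to qualify more often, and will use their pass rate to decide how many series to collect.

On seeing that trend, we will mill a few thinner lamellae alongside the standard batch as a trial, and devote the main collection to microtubules in areas that are already thin, using the pilot's dose and tilt scheme.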